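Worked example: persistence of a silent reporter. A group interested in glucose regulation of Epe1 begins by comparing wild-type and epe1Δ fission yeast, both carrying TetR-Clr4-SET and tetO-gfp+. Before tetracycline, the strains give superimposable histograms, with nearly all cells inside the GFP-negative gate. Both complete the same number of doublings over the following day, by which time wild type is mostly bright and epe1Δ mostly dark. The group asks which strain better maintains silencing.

The usual measure is retention, the final off fraction divided by the initial off fraction, and its flaw is that it cannot correct for different starting chromatin. That matters when silencing is already weak before release, as can happen with git3Δ or low glucose. Here the starting histograms coincide and both strains are well silenced, so the standard calculation applies. Keep the gate fixed, calculate retention for each replicate, and compare strains. Equal doublings exclude slower growth as the explanation. The higher retention of epe1Δ indicates better maintenance of silencing.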